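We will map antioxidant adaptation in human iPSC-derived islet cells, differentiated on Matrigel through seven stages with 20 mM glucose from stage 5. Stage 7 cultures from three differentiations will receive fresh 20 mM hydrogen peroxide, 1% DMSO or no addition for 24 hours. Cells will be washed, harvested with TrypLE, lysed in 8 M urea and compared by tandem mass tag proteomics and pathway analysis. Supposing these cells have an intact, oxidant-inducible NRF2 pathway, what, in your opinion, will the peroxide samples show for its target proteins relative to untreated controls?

An NRF2 response requires living cells. Oxidation of KEAP1 stabilizes NRF2, after which hours of transcription and translation are needed to accumulate HMOX1, NQO1, GCLM, SRXN1 and TXNRD1. The question is therefore whether the cells remain capable of protein synthesis after this dose.

Adaptive responses to peroxide are usually elicited with tens to a few hundred micromolar. At 20 mM, the exposure is roughly a hundred times higher, and beta-like cells are comparatively poor in catalase and glutathione peroxidase. Such a dose should overwhelm thiol defences, inactivate GAPDH, damage DNA, drain NAD and ATP, and stop translation within minutes to hours. Consumption by the cells and medium would have to remove about 99% of the peroxide very quickly to rescue them. Any pyruvate, typically around 1 mM, is far too little, and neither Matrigel nor prior culture in high glucose is likely to provide protection on that scale.

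Harvesting could then disguise the damage. Washing removes detached cells and leaked cytosolic proteins, leaving dead adherent material, matrix and perhaps a few sheltered survivors. Labelling equal amounts of peptide and normalizing the channels would still yield a plausible dataset. Pathway analysis might even report oxidative stress, but the ratios would chiefly reflect which proteins were retained.

The peroxide samples will most likely show no coordinated induction of NRF2 targets, despite the intact pathway. Most cells will be dead or dying, protein yield will be low, and soluble targets will tend to be unchanged or depleted, with scattered apparent increases that do not indicate adaptation. The concentration should first be checked in case 20 µM was intended. A pilot spanning roughly 10 to 500 µM should then measure viability at 24 hours and HMOX1 or NQO1 transcripts at 4 to 6 hours. Proteomics should use a dose that induces these targets while preserving about 80 to 90% viability.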